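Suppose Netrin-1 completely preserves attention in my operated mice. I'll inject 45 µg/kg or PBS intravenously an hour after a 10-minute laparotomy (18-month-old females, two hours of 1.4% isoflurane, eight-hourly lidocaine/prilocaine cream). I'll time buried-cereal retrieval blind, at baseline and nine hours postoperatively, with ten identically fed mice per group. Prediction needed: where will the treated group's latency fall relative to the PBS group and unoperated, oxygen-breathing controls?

The buried-food test times how long a mouse takes to notice an odour, keep searching for its source and dig it out. It draws on attention and organised behaviour, but it also needs smell, appetite and the ability to move. Aged mice whose attention is disturbed by anaesthesia and surgery should take longer than they did at baseline.

Could the operation slow the mice physically, so that even fully attentive animals retrieve the cereal late? That would require lingering sedation or enough pain to discourage walking and digging. Isoflurane is cleared rapidly through the lungs, and mice usually walk within minutes of its withdrawal, so sedation should be long gone at nine hours. The laparotomy is brief, and the wound is being treated with local anaesthetic. The task also asks little physically. Crossing a cage and scraping aside loose bedding takes a few seconds, while retrieval typically takes roughly tens of seconds to minutes, much of it spent getting on task and locating the smell. Mild stiffness should therefore add little, and since both operated groups have the same wound, it would not by itself open a gap between them.

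Identical feeding keeps hunger broadly comparable, and all three groups get the same practice from the baseline trial. Expressing each mouse's nine-hour latency as a percentage of its own baseline will help account for naturally fast and slow searchers.

**The Netrin-1 group should retrieve the cereal sooner than the PBS group and at about the same time as the unoperated controls.** Treated and control mice should stay near baseline, or get a little faster with practice, while PBS mice take longer. With ten mice per group and a variable measure, the treated and control averages will not match exactly, but their ranges should largely overlap.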